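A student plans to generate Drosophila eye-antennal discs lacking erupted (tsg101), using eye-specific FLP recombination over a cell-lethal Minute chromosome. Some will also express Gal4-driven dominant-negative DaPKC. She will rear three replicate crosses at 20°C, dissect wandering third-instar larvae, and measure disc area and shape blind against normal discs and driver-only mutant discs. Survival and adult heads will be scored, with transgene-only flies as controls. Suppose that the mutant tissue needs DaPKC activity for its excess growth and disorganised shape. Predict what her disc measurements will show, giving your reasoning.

Mutant discs expressing dominant-negative DaPKC will be clearly smaller than the driver-only mutant discs and closer to normal in shape, although rescue may be incomplete.

The cell-lethal Minute chromosome removes competing cells, leaving discs made largely of erupted tissue. These lose epithelial polarity and overgrow into large, disorganised masses. If that behaviour requires DaPKC, inhibiting the kinase will reduce disc area and restore a more recognisable eye-antennal outline. Rescue may be partial because the inhibition is unlikely to be total and the underlying endosomal sorting defect remains.

Could the overexpressed protein shrink discs simply by harming cells? That would require substantial general toxicity, which should show up as poor survival or small, malformed heads in the transgene-only flies, and expression is fairly modest at 20°C. Toxicity would also tend to leave small, misshapen discs, whereas relieving the DaPKC requirement improves shape as well as size. It therefore gives no reason to alter the prediction that both measurements will shift towards normal.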